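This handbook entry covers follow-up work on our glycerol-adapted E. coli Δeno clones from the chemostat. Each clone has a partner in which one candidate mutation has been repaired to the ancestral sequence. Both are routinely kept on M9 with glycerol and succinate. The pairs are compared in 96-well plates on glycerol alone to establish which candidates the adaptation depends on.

The maintenance medium contains the test substrate, so it can select suppressors before the assay begins.

1. Use xylose plus succinate for plates and precultures, because this feeds both sides of the block without offering glycerol.
2. Start eight separate colonies per strain, because wells from one preculture share its suppressors.
3. Wash three times to remove nutrients, remembering that mutants remain.
4. Plot cultures individually for at least five days, because averages hide escape.
5. Compare preculture media for each clone, because support comes from one background and xylose might also reward a bypass.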